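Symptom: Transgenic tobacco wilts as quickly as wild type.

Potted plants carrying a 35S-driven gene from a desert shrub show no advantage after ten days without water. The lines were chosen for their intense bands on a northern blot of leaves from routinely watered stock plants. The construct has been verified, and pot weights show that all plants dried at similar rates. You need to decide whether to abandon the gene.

**Possible cause:** The transcript may have declined as the soil dried. Stress can affect 35S activity and RNA turnover, so a blot of watered plants cannot show what was present during wilting. Evidence for such losses is sparse, so test for one directly.

**Check:** Collect leaves from watered and drying plants of every line and wild type within the scoring period. Use at least three independent pools per condition, and run each line's treatments on the same blot. Normalize unsaturated bands to a reference RNA that drought leaves unchanged. Divide the drought signal by the watered signal to obtain retention, and judge any fall below one against replicate scatter.

**Remedy:** Repeat the assay with the lines giving the strongest normalized signal under drought, and report retention with the wilting scores. Replace a line that declines alone, since its insertion site is the likely cause.

**If independent lines all decline:** Treat the wilting result as inconclusive. Test an unrelated reporter with the same promoter and terminator to learn whether those elements or the coding sequence are responsible.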